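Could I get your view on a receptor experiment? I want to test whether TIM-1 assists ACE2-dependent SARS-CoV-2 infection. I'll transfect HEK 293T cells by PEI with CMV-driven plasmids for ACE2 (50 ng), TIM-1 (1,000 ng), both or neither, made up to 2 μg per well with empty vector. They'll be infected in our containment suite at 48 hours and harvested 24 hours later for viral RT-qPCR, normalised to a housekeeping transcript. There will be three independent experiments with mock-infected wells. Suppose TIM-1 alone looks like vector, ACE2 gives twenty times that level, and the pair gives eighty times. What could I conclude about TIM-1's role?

If I imagine a cell taking up these PEI complexes, it receives the same total DNA in every condition, so transfection stress should be similar. Over the next two days, a cell given both plasmids makes a little ACE2 alongside a lot of TIM-1. They share transcription, translation and secretory machinery, so I wonder whether its surface ACE2 matches that of a cell given ACE2 alone.

To explain the result that way, TIM-1 would have to raise surface ACE2 substantially, roughly fourfold if infection scaled proportionally. Competition from a twentyfold excess of another expression plasmid should instead leave ACE2 unchanged or lower it. That would make me underestimate TIM-1's contribution. Surface ACE2 staining in parallel wells would be a useful confirmation, but I don't find competition a likely source of the increase.

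At 48 hours the cell should be displaying both proteins when virus arrives. TIM-1 can hold particles through their envelope phosphatidylserine, so could I merely be counting captured inoculum a day later? A cell with TIM-1 alone has the same opportunity to capture it, yet looks like vector. Passive retention therefore cannot plausibly supply the extra sixty units. With ACE2 present, the virus can enter productively and amplify its RNA, and the cell should still be expressing both receptors at harvest.

I would conclude that TIM-1 enhances ACE2-dependent infection in these cells, giving about four times as much viral RNA at this ACE2 dose, while supporting no detectable increase on its own. Independent, additive contributions would have left the pair near twenty times vector, so eighty supports cooperation. Improved attachment or uptake is a reasonable explanation, although RNA at 24 hours does not identify the step, show that the proteins interact directly, or establish the same role at natural expression levels in airway cells.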